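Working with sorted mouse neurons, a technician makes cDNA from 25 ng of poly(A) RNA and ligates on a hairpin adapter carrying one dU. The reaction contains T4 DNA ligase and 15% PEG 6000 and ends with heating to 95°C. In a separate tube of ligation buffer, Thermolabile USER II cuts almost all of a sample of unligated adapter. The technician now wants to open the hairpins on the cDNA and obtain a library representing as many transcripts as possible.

**1. Does the separate tube justify adding enzyme to the ligation?**

No, it does not represent a completed, heated reaction, where only about 10% of ligated product gets cut.

**2. What should happen next?**

The technician should purify on a column that retains short single strands, digest in fresh CutSmart for 15 minutes at 37°C, and repurify for PCR. The adapter's dU should lie in the stem, which cleaves better than the loop.

**3. Can so small a sample afford the first column?**

Yes. Losing around a tenth, possibly more at trace levels, buys roughly eight times as much cleaved template.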